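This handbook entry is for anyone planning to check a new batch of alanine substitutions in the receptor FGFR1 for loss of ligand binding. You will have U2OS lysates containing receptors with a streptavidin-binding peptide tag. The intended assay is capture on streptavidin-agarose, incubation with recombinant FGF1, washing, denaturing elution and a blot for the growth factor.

1. Test the ligand on empty resin at your working dose and washes. Recombinant FGF1 binds streptavidin-agarose strongly, so inactive mutants can look active.
2. Blot beside input fractions and a wild-type pull-down, because background must be far below the receptor signal.
3. If FGF1 sticks, use FGF2 with its own empty-resin control. It works with this receptor preparation, but reports only FGF2 binding.
4. If you need FGF1, try other blocking, washes or supports. Success is not assured, so retest.
5. With a ligand that passes, subtract background and divide by captured receptor to correct for loading.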